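An effect that rises quickly and then subsides will look small to anyone who measures it late. Small fibrin clots delivered to a rat's brain, for example, block vessels at first but can be undetectable a day later. How they are removed is unsettled, but sections taken then give no measure of how many arrived.

Manganese tracing shows the same pattern. After a minute injection into mouse cortex, some connected regions brighten on MRI within hours and dim by the following day, probably because the source empties while clearance continues. Both procedures leave an unwatched interval long enough to contain the peak.

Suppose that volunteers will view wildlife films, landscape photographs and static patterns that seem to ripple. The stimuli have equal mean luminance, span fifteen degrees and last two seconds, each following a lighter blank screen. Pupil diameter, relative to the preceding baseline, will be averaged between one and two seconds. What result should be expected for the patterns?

Half of the response passes before scoring starts, and whatever reverses around that point will be poorly represented. Image onset corresponds to the injection, and the scored second to the next day's scan. Analogy cannot supply the direction, but pupil physiology does: after about 350 ms of shared response, films and photographs continue to dilate the pupil, whereas illusions can constrict it until roughly one second. Expect the patterns' score to be too high, perhaps suggesting a weak, uncomplicated dilation.

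The opening second thus carries category information and should not be written off as light reflex. Average from onset to offset in every condition, expecting a value near zero for the illusions. Then fit diameter against time over 400–650 ms, where their slope should be negative, after confirming the timing on your display. Attribute the constriction to perceived motion only if controls support this, beginning with physically similar patterns that do not ripple.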